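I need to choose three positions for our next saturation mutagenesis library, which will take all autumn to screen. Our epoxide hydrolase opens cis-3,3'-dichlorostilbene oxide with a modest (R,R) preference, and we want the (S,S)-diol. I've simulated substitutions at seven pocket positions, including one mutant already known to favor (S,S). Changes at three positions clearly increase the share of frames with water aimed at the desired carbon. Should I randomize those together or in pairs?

Revisit the choice of positions before grouping them. With a chlorophenyl ring on each reacting carbon, frame shares may identify the favored product no better than a coin toss. Simulated water stays about 2.8 Å away or more, while the transition state lies near 2.4 Å, where the decisive clashes and ring alignment seem to take effect. Extra sampling will not close that distance.

Put all seven positions back in play. For each substitution, extract 300–350 atoms covering substrate, water, catalytic residues and pocket, with appropriate protonation, hydrogen caps and fixed boundary atoms. Locate the reactant complex and both ring-opening transition states using B3LYP-D3(BJ)/6-31G(d,p). Take 6-311+G(2d,2p) single points, adding zero-point energy and SMD solvation (dielectric constant 4) from the smaller basis.

Do the parent and your reversed mutant first, because this method's track record is short. If both come out right, pick the positions where substitutions most increase E(R,R transition state) − E(S,S transition state) without greatly raising the barrier. Treat differences of a few kJ/mol as ties, then randomize neighboring positions together.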